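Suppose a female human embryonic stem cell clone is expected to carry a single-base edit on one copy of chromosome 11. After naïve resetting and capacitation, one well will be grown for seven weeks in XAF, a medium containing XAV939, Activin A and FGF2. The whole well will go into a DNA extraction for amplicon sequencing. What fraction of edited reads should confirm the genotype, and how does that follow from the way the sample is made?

A hasty verdict would discard this sample because of its seven weeks in XAF, confusing a change in chromatin with a change in sequence. In chemically reset H9-EOS cells, inactive X marks do fade faster in XAF than in E8, and bulk XIST disappears by about that time. Work that depends on X inactivation therefore needs E8, an early harvest and checks of XIST and H3K27me3. To see whether that matters here, follow the reads back to their source.

1. Each diploid cell contributes two copies of the chromosome 11 site, so N cells supply 2N templates.
2. Let h be the fraction of cells edited on one copy and b the fraction edited on both. The number of edited templates is Nh + 2Nb.
3. Assume that the two alleles amplify and are read equally well. The expected edited read fraction is then r = (Nh + 2Nb)/(2N) = h/2 + b.
4. For a pure heterozygous clone, h = 1 and b = 0, giving r = 0.5. An unedited clone gives zero, and a clone edited on both copies gives one, apart from sequencing errors.
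5. Now let a fraction e of the heterozygous cells lose their XIST cloud and H3K27me3 domain. Each still has one edited and one unedited chromosome 11. Thus r = 0.5(1 − e) + 0.5e = 0.5.

The eroded fraction cancels. Even if every cell lost its inactive X marks, the expected result would be the same. Because the entire well is used for DNA, no later experiment inherits those cells either.

Grow the well in XAF as intended, extract the DNA and amplify the site alongside an unedited control. Divide the edited reads by all good-quality reads covering the base, and accept a value near one half as confirming the clone's expected heterozygous edit.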